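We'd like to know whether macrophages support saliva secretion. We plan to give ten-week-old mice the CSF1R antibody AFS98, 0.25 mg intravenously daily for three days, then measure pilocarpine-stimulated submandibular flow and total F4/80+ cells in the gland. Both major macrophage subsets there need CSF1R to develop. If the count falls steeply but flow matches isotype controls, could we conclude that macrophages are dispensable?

You would be using one pooled number to vouch for the removal of two kinds of cell. Cells that need the same signal to develop may differ in how long they can do without it once established. A total mostly follows the commoner kind, so it can collapse while a minority stays in place.

Your count would mainly report the CD11c+CD206− macrophages beside the epithelium. If the rarer CD206+ cells near vessels and nerves survived and supported secretion, you would dismiss macrophages with the relevant ones still at work.

Brief AFS98 treatment markedly depletes the CD11c+ subset, but results for CD206+ cells range between labs from relative sparing to marked loss, for untested reasons. Run your exact regimen in a few treated and isotype mice, and count each subset as absolute cells per gland. Confirm on sections stained for IBA1 and CD163. If CD206+ cells persist, normal flow shows only that secretion tolerates a brief loss of most CD11c+ cells, and the broader claim needs an ablation system that removes both.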